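To trace how mobile DNA reshapes genomes, we count occasions when it carries neighbouring sequence to a new site. The usual method accepts only segments that are long enough and match one location. Real segments can be tiny or shared among insertions, so they go uncounted.

Now consider sequencing tumour nuclei. We discard profiles rich in mitochondrial RNA as preparation damage, and with them go real cancer cells from dying regions. In both fields, a description of the typical case has become a condition for being counted.

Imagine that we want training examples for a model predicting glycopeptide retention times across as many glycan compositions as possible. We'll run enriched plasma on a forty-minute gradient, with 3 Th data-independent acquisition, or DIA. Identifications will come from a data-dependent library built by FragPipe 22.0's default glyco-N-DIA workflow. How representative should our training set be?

Again, something decides who gets in, and its omissions will cluster. The library exporter is our length rule or mitochondrial cutoff. It happens to require a UniMod database identifier, so unregistered glycans go the way of the short segments. Expect over two-fifths of identifications to vanish, leaving the model neither trained nor tested on those compositions.

You cannot fill that hole with more runs or a longer glycan list. Nor do the obvious detours serve: MSFragger treating DIA as data-dependent nearly fails, and DIA-Umpire delivers about a quarter of what direct Byonic searching does. So search in Byonic, deriving precursors from MS1, filter to a 1% false discovery rate, and check glycan assignments before using them as labels.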